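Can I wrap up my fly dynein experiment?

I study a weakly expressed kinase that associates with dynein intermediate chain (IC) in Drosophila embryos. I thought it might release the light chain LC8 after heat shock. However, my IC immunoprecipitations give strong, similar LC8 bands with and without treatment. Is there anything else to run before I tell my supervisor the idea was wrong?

Best answer: Calling it wrong now would mistake an insensitive test for a negative one. Your kinase probably occupies very little of the embryo's dynein, so those strong bands come overwhelmingly from motors it isn't touching. Every motor it holds could lose LC8 without your noticing.

Put an antibody against the kinase on the beads, scale up the embryos, and quantify the IC and LC8 that come along. Look for less LC8 per IC after heat shock, with the same IC per kinase. That pattern supports altered complexes. Both chains fading equally just means fewer motors are bound.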